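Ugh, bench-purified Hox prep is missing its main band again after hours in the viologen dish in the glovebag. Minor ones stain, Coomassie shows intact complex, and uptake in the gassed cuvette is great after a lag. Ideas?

My best bet is that the main complex isn't waking up in the gel. Air-purified Hox needs reductive activation, which explains your cuvette lag, and a glovebag usually holds only 2 to 5% hydrogen. The minor species may simply activate more easily.

Move the gel to a sealed jar of hydrogen-sparged cuvette buffer under 100% hydrogen, gassed outside the bag and away from ignition sources. Preincubate for 30 to 60 minutes at your assay temperature with about 25 µM NADH, then add anoxic benzyl viologen and tetrazolium chloride (TTC) to 1 mM each. Benzyl viologen is easier to reduce than methyl, and TTC fixes the bands red. If it's still slow, prime with just enough dithionite to tint the viologen before adding TTC.

To find what matters, cut replicate lanes and compare bag atmosphere, pure hydrogen, and hydrogen plus NADH. Include NADH under nitrogen, since the diaphorase module can stain without hydrogenase activity. For a quicker check, repeat the cuvette assay with bag gas and look for a much longer lag.

If the band stays missing, suspect damage during the run, since Coomassie won't reveal cofactor loss. Assay an unstained slice from that position in the gassed cuvette. If it's dead, pre-run the next gel to clear persulfate, run it cold near neutral pH, and add a few micromolar FMN during activation.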